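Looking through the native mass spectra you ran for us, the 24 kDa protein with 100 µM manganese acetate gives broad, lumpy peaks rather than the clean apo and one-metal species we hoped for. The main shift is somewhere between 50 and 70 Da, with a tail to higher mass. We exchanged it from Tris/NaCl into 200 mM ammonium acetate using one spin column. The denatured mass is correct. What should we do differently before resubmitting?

The likeliest problem is residual sodium and Tris, compounded by nonspecific manganese binding. One manganese adds about 53 Da, which blurs together with two or three sodiums at 44 and 66 Da.

Exchange through two or three fresh spin columns into 200 mM MS-grade ammonium acetate near pH 7, or dialyse overnight with two changes, using plastic throughout. Then prepare 5 to 10 µM protein with 0, 10, 25 and 50 µM fresh manganese acetate, about 20 µL each.

If the metal-free control is still broad, salt or solvent remains, and we can try finer emitters and slightly more activation. If tailing appears only with manganese, use less. A sharp but shifted control suggests copurified metal, so include an aliquot treated with 1 mM EDTA before exchange. Once the peaks sharpen, check the exact shift even if it appears only with manganese, since stray zinc can compete for the site and adds about 63 Da.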